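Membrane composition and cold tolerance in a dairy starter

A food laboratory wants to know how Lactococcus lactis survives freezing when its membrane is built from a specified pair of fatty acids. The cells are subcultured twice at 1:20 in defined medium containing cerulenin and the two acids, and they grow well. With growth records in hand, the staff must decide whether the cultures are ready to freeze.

Readiness must be measured. Dilution predicts that 0.25% of the chains are inherited, but it ignores any the cells still make. Analyze fatty acid methyl esters by GC/MS at every subculture, continuing until native species fall below your tolerance. Keep a parallel culture with cerulenin but no fatty acids, in which growth reveals a failed block. Bacillus subtilis can need five to eight such passages to clear its chains and adapt. That guide is tentative and may not hold for a starter, whose own profiles must determine when to stop.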